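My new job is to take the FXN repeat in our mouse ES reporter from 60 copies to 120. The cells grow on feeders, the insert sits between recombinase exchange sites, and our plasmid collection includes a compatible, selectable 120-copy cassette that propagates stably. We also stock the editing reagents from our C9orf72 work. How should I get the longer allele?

Collapse of the repeat in bacteria is the obvious fear, but this plasmid is stable.

Lengthening a tract does remind me that methods relying on repair to create new DNA can transfer badly between motifs. Nicking expands C9orf72 but may do nothing detectable at the FXN or TCF4 triplets, for unknown reasons. With a long FXN tract, an adjacent wild-type Cas9 cut can add 100–240 copies in about 3% of clones, although labs' results are mixed and anyone using it should check.

That difficulty arises only when the cell has to generate the extra copies. Mine already exist in the cassette, and a recombinase simply swaps them in. I'll do an ordinary exchange: cotransfect plasmid and recombinase, select, pick colonies, and confirm both junctions and the repeat length as I would for any knock-in.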